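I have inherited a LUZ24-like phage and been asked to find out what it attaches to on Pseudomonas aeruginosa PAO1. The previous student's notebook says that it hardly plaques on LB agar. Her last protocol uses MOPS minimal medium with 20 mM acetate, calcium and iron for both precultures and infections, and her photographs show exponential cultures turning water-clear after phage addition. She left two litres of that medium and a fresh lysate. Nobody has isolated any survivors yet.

Most people would simply take the existing protocol and select resistant mutants with it. Is there any reason not to? Selection goes wrong when the parent displays too little receptor in the chosen medium, because sensitive cells then survive and bury the mutants. That can happen with this phage group in LB, where exponential PAO1 carries roughly a tenth as much of the polysaccharide Psl as it does in minimal medium. But the protocol I was handed already clears exponential cells. I have no medium problem to solve, so I will use it as written at every stage.

First, I will grow independent cultures to OD600 0.5, dilute them and fill 90 wells with 10⁴–10⁵ cells and 10⁸ PFU each, in 200 µL total. I will seal the plate and shake it at 37°C for 36–48 hours.

Second, I will count the clear wells, K. With N cells per well, the mutant frequency is −ln(K/90)/N. I want K between 20 and 80, and will adjust N to get there. If everything grows, I will retest the survivors. Resistant ones would suggest too many cells, while sensitive ones would suggest that my conditions have drifted from hers.

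Third, I will streak survivors from separate cultures three times on the acetate medium, confirm resistance and sequence them with the parent.

Fourth, I will measure free phage after ten minutes of adsorption at MOI 0.01. The parent should remove most of it, and a receptor mutant almost none. Supplying the intact gene should bring back both adsorption and plaques.

I should not assume that the answer is Psl. The evidence covers few phages, the link between Psl abundance and killing is correlational, and other labs report mixed results. Running the parent beside the mutants in each assay will let me check that the conditions work in my hands.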